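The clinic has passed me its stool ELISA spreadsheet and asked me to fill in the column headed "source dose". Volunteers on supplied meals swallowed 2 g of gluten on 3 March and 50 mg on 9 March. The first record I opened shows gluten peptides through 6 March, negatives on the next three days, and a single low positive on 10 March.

That last positive comes one day after the small dose, but only seven after the large one. It fits both provisional windows: 0.5–3 days for 50 mg, and 0.5 to at least 8 days for 2 g. The intervening negatives do not settle it, because excretion after gram doses can stop and restart at just such low concentrations. I will enter "indeterminate, possible carryover", noting that the timing fits the new dose but delayed excretion cannot be excluded. For the remaining records, I will name a source only when exactly one window fits.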